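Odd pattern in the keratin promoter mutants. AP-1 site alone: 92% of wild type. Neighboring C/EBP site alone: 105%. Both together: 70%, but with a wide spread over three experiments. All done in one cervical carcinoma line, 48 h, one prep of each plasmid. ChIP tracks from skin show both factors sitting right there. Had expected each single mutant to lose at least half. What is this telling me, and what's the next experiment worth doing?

Neither site is individually needed in this line under these conditions. The double mutant hints at redundancy, but 70% with a wide spread and one prep could easily be no effect. Even if it's real, most of the activity comes from elsewhere.

I'd consider these explanations, in order:

- The cells may be in the wrong state. Skin ChIP includes differentiating keratinocytes, whose AP-1 and C/EBP composition differs from a cervical carcinoma's. Primary keratinocytes are the better test, especially for a suprabasal keratin. If your line is C33A, activating C/EBPβ sites in HPV reporters can be silent there, possibly because it has little of the coactivators BRM and BRG1. This isn't consistent across labs and may not extend to keratin promoters, so check a known activating C/EBPβ site and its mutant in your line alongside HeLa. A response to overexpressed C/EBPβ won't settle it, since that can be indirect.
- Other sites may compensate. Scan the fragment for additional AP-1, C/EBP, Sp1 and AP-2 motifs, and use a short deletion series to locate the activity. Occupancy alone doesn't establish that a site is required.
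- The mutations may leave some binding or create a new site. Rescan the mutant sequences, and check by gel shift if in doubt.

The next experiment I'd do is all four constructs plus a promoterless control in primary keratinocytes, comparing low calcium with 1.2 to 1.5 mM calcium for 48 to 72 hours. Transfect before the switch, and run your current line alongside. Use two fresh endotoxin-free preps per construct, triplicate wells and at least three independent days, since prep differences alone can produce a 30% shift. Normalize to a weak Renilla control and analyze log ratios to each day's wild type. Measure the endogenous keratin mRNA too, because if your line barely expresses it, you've probably been measuring basal plasmid activity.

If the singles drop only in keratinocytes, it was cell context. If only the double drops reproducibly, and by more than the singles predict together, redundancy is supported. If nothing drops, go to the deletions, or edit the endogenous sites in case they need chromatin.

HaCaT cells are a reasonable substitute if primaries are hard to get. For a cheap check this week, treat your current line with PMA overnight and see whether wild type responds while the AP-1 mutant doesn't.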